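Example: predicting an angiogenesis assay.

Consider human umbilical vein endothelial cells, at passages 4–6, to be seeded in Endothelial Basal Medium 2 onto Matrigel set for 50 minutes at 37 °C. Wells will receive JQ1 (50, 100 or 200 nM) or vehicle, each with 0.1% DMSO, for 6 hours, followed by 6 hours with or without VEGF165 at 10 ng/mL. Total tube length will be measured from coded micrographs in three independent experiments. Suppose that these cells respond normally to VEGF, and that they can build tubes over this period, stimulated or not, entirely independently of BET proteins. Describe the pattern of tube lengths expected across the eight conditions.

Endothelial cells on Matrigel align and join into cords within hours. They do this to some extent even in basal medium, because the matrix supplies adhesion cues and some growth factors. The vehicle wells without VEGF should therefore contain a modest network at 12 hours. VEGF165 at 10 ng/mL is an effective dose, so normally responsive cells will give a greater total tube length when it is present for the final 6 hours.

JQ1 occupies the acetyl-lysine pockets of BET bromodomains and displaces these proteins from chromatin. It will do so here, but since neither basal nor stimulated tube formation needs BET proteins in these cells, that action will leave tube length unchanged.

Could JQ1 shorten the tubes anyway, by acting on something else? It would have to inhibit another necessary protein, or injure the cells, at 200 nM or less within 12 hours. These doses are close to its affinity for BET bromodomains, roughly 50 to 200 nM, and it is highly selective in that range. Nonspecific effects are mainly a concern at micromolar concentrations, so an appreciable one is unlikely here. The 0.1% DMSO is well tolerated and is the same in every well, so it cannot create a difference between groups.

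The eight conditions should therefore fall on two levels. Without VEGF, vehicle and 50, 100 and 200 nM JQ1 will all give about the same baseline tube length. With VEGF, all four will give about the same higher length. Apart from experimental scatter, there will be no trend with JQ1 dose, and the increase due to VEGF will be equally large at every dose.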